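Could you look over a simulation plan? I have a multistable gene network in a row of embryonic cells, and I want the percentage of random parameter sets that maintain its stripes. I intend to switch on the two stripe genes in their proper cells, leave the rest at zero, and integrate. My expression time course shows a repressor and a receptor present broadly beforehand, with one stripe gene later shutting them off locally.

Give those early regulators their resting levels first. Otherwise, activators get a head start on the repressor and can trap cells in the wrong fate, potentially cutting your percentage severalfold.

Separately for each parameter set, isolate the early transcripts and proteins, turn off later inputs, and solve dx/dt = 0 with a root finder. Use that solution everywhere except the stripe that shuts them off, then seed your stripes. Leave truly absent species at zero.

The evidence comes from a single model, so also run your original start on identical sets and report both percentages.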